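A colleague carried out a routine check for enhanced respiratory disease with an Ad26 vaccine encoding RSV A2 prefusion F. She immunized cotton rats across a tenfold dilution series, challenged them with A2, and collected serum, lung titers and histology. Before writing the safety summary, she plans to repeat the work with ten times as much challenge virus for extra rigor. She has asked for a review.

The repeat is unlikely to supply what this question needs, namely seropositive animals with replicating lung virus. Responders resist matched challenge even at the higher inoculum, which tends to worsen background alveolitis. She should instead use RSV B Wash 18537 at the usual 10⁵ pfu and concentrate animals at 2×10⁵ to 6×10⁵ vaccine particles. Both changes are necessary, because higher doses cross-protect. Since that range comes from a single vaccine, she should first pilot her lot for about three-quarters seroconversion. The seropositive, infected animals then need their own comparison with controls.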